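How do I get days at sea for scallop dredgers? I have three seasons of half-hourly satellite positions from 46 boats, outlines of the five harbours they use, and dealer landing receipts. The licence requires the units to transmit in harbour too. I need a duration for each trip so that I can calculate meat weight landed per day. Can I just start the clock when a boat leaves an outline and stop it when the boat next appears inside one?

Best answer: Tabulate reporting gaps near harbours first. Despite such licence rules, something like one trip in eight can lack an in-port record at one end. A silent unloading joins two trips, and flagging it still leaves you without either duration.

Unless those gaps are negligible, remove impossible-speed positions and give each harbour a zone, 10 nautical miles in radius or smaller where boats dredge or pass. Mark the crossings. For each gap, calculate spare time = gap − (d1 + d2)/v, using the distances to harbour before and after it and transit speed v. Split where a boat vanishes inbound and returns outbound with time to have stopped. Tune this for each harbour on known trips, and corroborate it with receipts matched by vessel, date and area, rejecting unreachable harbours.

Then extend trips to the dock. Add distance divided by speed for small zones, or the mean gap-free transit time, by harbour and direction, for large ones. Drop fragments of about four records or fewer, and inspect very long trips for remaining merges.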